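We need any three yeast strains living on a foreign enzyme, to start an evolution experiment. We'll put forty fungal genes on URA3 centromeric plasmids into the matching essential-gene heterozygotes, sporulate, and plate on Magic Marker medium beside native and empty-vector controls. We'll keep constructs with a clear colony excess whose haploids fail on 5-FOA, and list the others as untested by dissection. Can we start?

A screen that picks winners against a background tends to pass over weak performers. That becomes an error when being passed over is reported as inability. Magic Marker plates can miss perhaps a third of working genes, probably in part because stray colonies mask them. Findings differ among labs, so a claim of "does not complement" needs checking in tetrads.

You will make no such claim. Any three working strains meet your need, and your label for the remainder leaves their function open. Collecting some replacements is a job that plating does well, and your 5-FOA step confirms that they depend on the plasmid.

Start as planned, take three confirmed positives forward, and leave the negatives undissected.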